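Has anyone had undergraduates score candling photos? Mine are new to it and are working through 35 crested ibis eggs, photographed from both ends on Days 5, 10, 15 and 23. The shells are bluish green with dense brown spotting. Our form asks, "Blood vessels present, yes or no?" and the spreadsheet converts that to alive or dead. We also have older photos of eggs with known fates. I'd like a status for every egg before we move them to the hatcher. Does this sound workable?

The dense spotting is what stands out, because it can hide vessels in a perfectly healthy egg. In this species they also tend to appear only around Days 13–16 and recede from about Day 21. Three of your four dates miss that window, so your spreadsheet would generate false deaths.

Change the question to "At the blunt end, is the rim of the bright air space sharp and smooth?" Yes suggests life. A smeared rim or vague hollow suggests a dead or infertile egg. Add an option for unusable photos.

Apply this on Days 15 and 23, as the rim may still be sharpening on Day 10. Use Day 5 to look for the distinctly edged shadow of a fertile egg. For borderline later images, a solidly dark, clean-edged shadow at the pointed end favors life.

The rule isn't well validated by itself, so run your students blind through older photos, checking their agreement and how often they recognize each status. Before dropping an egg, get someone experienced to check for stalled growth, a shifting shadow, and fluid entering the air space on gentle tilting.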